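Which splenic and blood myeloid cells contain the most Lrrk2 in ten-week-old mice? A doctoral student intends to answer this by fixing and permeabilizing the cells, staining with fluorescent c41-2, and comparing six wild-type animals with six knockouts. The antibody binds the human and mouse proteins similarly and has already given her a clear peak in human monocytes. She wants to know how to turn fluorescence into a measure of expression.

A cell's fluorescence is background plus a contribution proportional to its Lrrk2 content. Knockouts provide only background, so specific signal equals the sample median minus the knockout median.

Call the specific signal from human macrophages H. Cultured mouse macrophages contain about one-fifth as much protein, so similar binding predicts about H/5. Background does not shrink with it, and the wild-type peak can disappear into the knockout peak. Swapping clones supplies no additional protein, whereas raising abundance about fivefold restores a signal near H.

She should therefore order JAX 012466 BAC transgenics, which overexpress unmutated mouse Lrrk2 from its own promoter and reach approximately human macrophage levels. She should titrate the antibody on transgenic and knockout spleen, process both genotypes together each time, and calculate the following for every population in each tissue:

Specific signal = median(transgenic) − median(knockout).

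The values must be labeled as overexpression. Because the fivefold estimate comes from limited culture data, she should also test a few nontransgenic littermates. If they overlap knockouts while transgenics separate, endogenous Lrrk2 is below detection, though it may well be present.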